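A sucrose gradient can show beautifully sharp ribosome peaks while a small RNA that belongs with them sits near the top of the tube. Loosely bound in the cell, it has detached during lysis and centrifugation and now looks naturally free.

Likewise, the gene regulator YAP1 washes out of nuclei during isolation, although tightly bound histones remain. Its association with chromatin is understated, and differences between conditions can disappear. Both quality checks follow the component least likely to be lost.

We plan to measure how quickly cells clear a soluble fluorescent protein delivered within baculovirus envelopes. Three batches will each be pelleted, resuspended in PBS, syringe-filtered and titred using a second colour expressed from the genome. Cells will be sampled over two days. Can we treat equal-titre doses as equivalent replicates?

Dose is being inferred from a secure component after a separation that could remove an insecure one.

| Case | Handling | Retained | Vulnerable |
|---|---|---|---|
| Gradient | Lysis, spinning | Ribosomes | Small RNA |
| Nuclei | Lysis, washing | Histones | YAP1 |
| Delivery | Final filtration | Genome | Free cargo |

Starting protein could be far lower than expected, and an early fall into background could be mistaken for rapid clearance.

Equal titres therefore do not establish equal protein doses. Filtration of concentrated baculovirus can remove much of its protein-delivery capacity while sparing titre, probably by damaging envelopes. Fixation helps in the other two cases, but these particles must still enter cells.

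- Filter only the dilute supernatant, through 0.45 µm PVDF.
- Concentrate and aliquot aseptically, then culture a sample for contamination.
- Measure each batch's cargo delivery at 4–8 hours, and use that signal to match doses and approve any additional handling.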